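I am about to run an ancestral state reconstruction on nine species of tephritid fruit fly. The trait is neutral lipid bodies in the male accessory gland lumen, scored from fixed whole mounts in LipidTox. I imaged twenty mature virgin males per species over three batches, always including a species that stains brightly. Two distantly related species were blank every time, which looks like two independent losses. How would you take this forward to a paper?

Recode both blanks as unknown before you reconstruct anything. An intact, fixed gland can keep LipidTox out of its lumen in some species. Twenty males would reproduce that barrier twenty times, and your bright control only vouches for the reagents and microscope. How often this happens is not established, so each species needs its own check.

Begin with living glands under bright-field and differential interference contrast (DIC). Crowded globules would hint that you missed something, without proving it is lipid.

Then do the essential experiment. Fix new glands for 20 minutes in 4% paraformaldehyde, pierce the epithelium, and give them an hour in LipidTox at 1:50 in PBS. Image near the opening, making sure secretion is still there. Pierce your bright species in parallel as a handling control. Detergent is no substitute, as it can strip lipid. Repeat using LysoTracker Deep Red at 1:100 for an hour, remembering that it is not lipid-specific.

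LipidTox-positive bodies mean presence. Absence requires exposed secretion negative with both dyes, plus no matching bodies by DIC. Otherwise keep unknown and infer no loss. Publish the intact, opened, DIC and second-dye results for both species.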